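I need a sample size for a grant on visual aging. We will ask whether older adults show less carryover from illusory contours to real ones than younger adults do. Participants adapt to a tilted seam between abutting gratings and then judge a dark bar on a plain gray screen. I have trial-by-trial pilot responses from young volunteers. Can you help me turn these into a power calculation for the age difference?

Repeat the pilot with the bar superimposed on your grating lines, joined up without the seam, before calculating power. Aftereffects diminish when the test's background differs from the adaptor's, even at identical mean luminance. Plain gray could leave both age groups near zero, with little difference to detect.

Include gray and short orthogonal lines as equally luminous comparisons, and score each background as adapted minus unadapted subjective vertical. Base your plausible age difference and variance on the matched condition. Evidence for the size of the benefit is slim, so pilot both ages.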